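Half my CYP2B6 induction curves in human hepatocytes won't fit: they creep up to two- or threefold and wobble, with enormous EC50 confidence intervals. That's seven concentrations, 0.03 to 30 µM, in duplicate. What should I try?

Most likely those curves never reach a plateau, so the data can't define Emax or EC50. With only a two- or threefold response, ordinary scatter between duplicates makes that worse, and some compounds simply won't yield an EC50.

Look at your positive control first. Phenobarbital at 750 to 1,000 µM, or CITCO at about 0.1 to 1 µM, should usually give at least fivefold CYP2B6 mRNA induction. If it does, you probably have weak inducers. If it also manages only two- or threefold, change to a more responsive lot and use confluent, overlaid cultures, dosed daily for 48 to 72 hours. If vehicle wells scatter widely, check seeding, edge effects and reference gene stability. A dip confined to the top doses suggests toxicity or precipitation, so check viability and inspect the wells. If you're measuring activity, add mRNA, because inhibition can mask induction.

Before repeating anything, refit each donor separately with the baseline fixed at 1 and the Hill slope at 1, excluding concentrations with demonstrated toxicity or precipitation. If the interval stays enormous, report the EC50 as not determinable. Avoid fixing Emax to the positive control, since your compounds may have a lower ceiling.

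For the next run, I'd use eight to ten concentrations in triplicate, dropping the flat low end and spacing them two- to threefold apart through the rise. Extend to 100 µM if solubility and viability allow, keeping DMSO constant, ideally at 0.1%. Include six vehicle wells per plate, because every fold change depends on that mean, and normalise to two stable reference genes.

If there is still no plateau, report the maximum observed induction and its concentration, the percentage of the positive control response, and the concentration giving twofold induction. The initial slope also approximates Emax/EC50 for ranking compounds. A failed fit doesn't make a compound negative: a concentration-dependent mRNA rise of twofold or more at clinically relevant concentrations generally counts as positive, even in one of three donors.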